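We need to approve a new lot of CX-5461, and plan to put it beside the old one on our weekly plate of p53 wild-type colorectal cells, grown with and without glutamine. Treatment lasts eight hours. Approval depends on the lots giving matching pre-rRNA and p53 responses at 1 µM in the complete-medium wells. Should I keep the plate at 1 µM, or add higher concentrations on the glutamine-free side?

Using one dose across two cell states can make the less sensitive state look unable to respond. Something similar happens in neuron labelling, where a vector dilution that works in the hippocampus can leave cerebellar Purkinje cells unlit. Your glutamine-free wells may well show no change in pre-rRNA or p53 at 1 µM, although about 10 µM can move both.

That only causes an error if you draw a conclusion from those wells, such as a downstream block. Your decision comes entirely from complete medium, so nothing on the deprived side can change it.

Keep the plate at 1 µM. Run vehicle, old lot and new lot for eight hours, and approve the new one if the fed cells show a matching pre-rRNA fall and p53 rise.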